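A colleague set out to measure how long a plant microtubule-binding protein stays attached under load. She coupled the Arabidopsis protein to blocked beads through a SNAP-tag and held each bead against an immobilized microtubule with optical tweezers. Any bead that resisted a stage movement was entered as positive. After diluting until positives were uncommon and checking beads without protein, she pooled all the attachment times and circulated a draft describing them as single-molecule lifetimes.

The draft assumes that every positive bead carries a covalently anchored molecule. Yet protein may also adsorb to a well-blocked surface, bind once, and come away under load. Such beads raise the positive count, and their attachments may be too brief because the rates of anchor failure and bond rupture add. Beads without protein cannot expose this.

She should make beads lacking the SNAP ligand and take them through the same blocking, full fusion incubation, washes and assay. This matters particularly here, since adsorption is only the probable explanation and the evidence comes from one actin-binding protein.

Provided her protein survives pulling and rebinds quickly enough to observe, she should then require two separate loaded events per positive bead. If ligand-free beads meet that standard, she needs better washes or a higher threshold. Beads with one event stay in the number tested and are reported separately, with their times excluded.

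The revised lifetimes should come from repeat binders that always detach in one step. Expect the positive fraction to change more than the pooled lifetime, since each excluded bead contributed just one event.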